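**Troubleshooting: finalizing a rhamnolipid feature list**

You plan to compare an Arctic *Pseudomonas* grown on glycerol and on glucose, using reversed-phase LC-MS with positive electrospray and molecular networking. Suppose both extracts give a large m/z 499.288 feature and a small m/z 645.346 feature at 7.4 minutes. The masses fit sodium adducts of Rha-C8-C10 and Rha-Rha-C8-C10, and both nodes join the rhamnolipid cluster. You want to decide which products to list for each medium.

**What to notice.** The features share a retention time, whereas genuine mono- and di-rhamnolipids with identical chains normally separate. An Arctic *Pseudomonas* shows this pattern in more than one medium, and the material purified from such peaks is mono-rhamnolipid by NMR. Neither recurrence across media nor a network link therefore confirms the heavier compound. It may arise during ionization, or it may be an unresolved trace too scarce for NMR.

**What to do.**
1. Keep the 499 feature. Merging it into 645 as a fragment could remove a real product.
2. Verify that your gradient resolves Rha-C10-C10 and Rha-Rha-C10-C10 standards. If it does not, adjust it and rerun the extracts.
3. With standards and extracts at similar mono-rhamnolipid loading, overlay m/z 527.319 and 673.377. A little 673 under the mono-rhamnolipid standard indicates that the instrument produces heavier ions.
4. Overlay 499.288 and 645.346 across each entire run, looking for a separate 645 peak to check against a standard.

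**Resolution.** If 645 remains weak and confined to the 499 peak, list Rha-C8-C10 for both media and annotate the heavier node as a suspected artifact.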